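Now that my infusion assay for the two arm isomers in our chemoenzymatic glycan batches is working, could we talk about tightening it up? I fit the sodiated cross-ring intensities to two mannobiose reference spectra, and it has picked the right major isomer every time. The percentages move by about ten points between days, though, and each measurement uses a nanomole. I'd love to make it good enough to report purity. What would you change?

The biggest gain will come from replacing the mannobiose references with authentic samples of your two arm isomers. Disaccharides don't reproduce the fragment yields of the full glycans, so your percentages may be biased as well as variable. In particular, a 6-linkage normally loses 60, 90 and 120 Da at about 5:3.5:1, but nearer 4:6:1 when the 3-arm is cleaved last. A mannobiose fit can then read a pure 6-arm isomer as roughly 30% 3-arm. I'd work in this order.

1. Calibrate with real mixtures. Verify each isomer by NMR or LC, establish its concentration, and prepare blends containing 0, 2, 5, 10, 25 and 50% of the minor isomer. Run the pure 6-arm isomer in both cleavage orders to check the shift on your trap. Then take blends and batches through exactly the same fragmentation steps, removing the core last if signal allows.

2. Fix the ion population and activation. Hold the ion target, isolation width, activation q and time constant, and choose a collision energy where the diagnostic ratio changes least. Keep the target modest to limit space charge.

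3. Move to static nanospray. Loading 3 µL at 5 µM uses 15 pmol and allows several minutes of averaging. Desalt first and use a consistent solvent, such as 50% methanol with 50 to 100 µM sodium acetate.

4. Bracket batches with a control. Run a frozen aliquot of a 90:10 blend before and after triplicate samples, using fresh tips. Scatter between consecutive readings suggests too few ions or unstable spray, so average longer or replace the tip. Tight replicates that shift between days call for daily calibration.

5. Validate near your specification. Measure independently prepared blends on at least three days, aiming for a standard deviation of one or two points. Establish the quantitation limit for the minor isomer and report anything lower as below that limit.

Call the result an isomer ratio, since overall purity also includes starting material and other products outside your isolation window. If you need to claim 98% or better, I'd use porous graphitic carbon LC-MS of the reduced glycans, or HILIC with fluorescent labeling if it resolves your pair, and keep infusion as the quick process check.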